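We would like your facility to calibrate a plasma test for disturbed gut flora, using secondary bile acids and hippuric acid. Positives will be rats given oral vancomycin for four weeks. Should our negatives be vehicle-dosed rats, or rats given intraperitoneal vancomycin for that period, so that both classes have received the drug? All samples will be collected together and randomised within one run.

Batch effects are the usual worry, but joint collection and one randomised run take care of those.

What matters more is that one candidate negative is a treatment in its own right. A reference that partly reproduces the positive condition narrows the separation. Psychologists find this when a supposedly neutral video produces some of the detachment they are trying to induce. Your injected rats would likewise drag the normal range downwards, so the test could pass disturbed animals as healthy.

Please use the vehicle-dosed rats. Despite mainly renal clearance, repeated intraperitoneal vancomycin lowers both of your markers, probably by reaching intestinal bacteria. Treat any injected rats as unknowns, with their own vehicle group and faecal drug and community measurements. We would also add taurine-conjugated primary bile acids. Hippuric acid falls with several antibiotics by either route, whereas a rise in these marks gut exposure more selectively, although injected vancomycin may not produce one.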